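A cleavage assay is meant to reveal whether a protease cuts a particular protein. In standard, near-neutral buffer, caspase-8 cuts the cell-death protein gasdermin E weakly. For unknown reasons, it does markedly better in mild acid. A feeble signal can thus reflect the conditions chosen as much as the candidate tested.

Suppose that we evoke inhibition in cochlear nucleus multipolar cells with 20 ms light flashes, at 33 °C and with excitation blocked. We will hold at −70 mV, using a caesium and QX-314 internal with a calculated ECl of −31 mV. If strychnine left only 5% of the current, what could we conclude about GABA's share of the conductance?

Again, one condition is used to judge two contributors, and may handicap one.

| Protease assay | Recording |
|---|---|
| Rival proteases | GABA-A and glycine receptors |
| Buffer pH | Holding voltage |
| Faint cleavage | Small residual current |

Current equals conductance times distance from reversal. Although both receptors pass chloride, their currents can reverse 10–15 mV apart, and up to about 30 mV negative to ECl. If GABA reversed at −65 mV and glycine at −50 mV, your 5% would represent about 17% of the conductance. Calling GABA negligible would be premature.

The gap is unexplained and findings differ between labs, so check for it. Unlike pH, voltage offers no optimum to find, and you need slopes:

- Step every cell from −105 to +15 mV, before and during strychnine, then confirm full block with gabazine.
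- Correct voltages for junction potential and series resistance, and subtract the curves to isolate glycine.
- Read each reversal, take both slopes at −60 mV, and report g_GABA/(g_GABA + g_gly).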